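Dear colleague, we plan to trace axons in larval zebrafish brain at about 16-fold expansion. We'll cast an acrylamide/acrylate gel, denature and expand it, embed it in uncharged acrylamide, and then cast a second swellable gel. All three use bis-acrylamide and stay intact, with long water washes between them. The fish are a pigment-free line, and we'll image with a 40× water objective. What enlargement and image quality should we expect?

Most people would worry about pigment blocking the light, but your line has none.

I'd look instead at your running the same reaction three times, each inside the product of the last. Building reactions seldom use up every reactive group. Those left attached to the product survive any washing and can join the next round, so structures meant to be separate become connected.

In your gels, some bis-acrylamide will react at only one end, leaving a vinyl group that the next network can incorporate. Such ties probably hinder the chains as they swell. I would suspect somewhat less than 16-fold, or uneven stretching that makes thin axons harder to follow. I can't say how much in zebrafish, and some uncleaved protocols expand well regardless.

To keep the networks independent, consume those vinyl groups before adding new monomer. Gently agitate the expanded first gel in 0.2% ammonium persulfate and 0.2% TEMED in pure, monomer-free water for 2.5 hours at 37 °C. Wash in water for 30 minutes at 37 °C and 30 minutes at room temperature, so that leftover initiator can't set the next solution early. Repeat after the uncharged gel, checking that your labels survive. These conditions come from mouse brain, so run sibling larvae with and without the treatment. Register images from before and after expansion, and compare scale, distortion and axon continuity.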